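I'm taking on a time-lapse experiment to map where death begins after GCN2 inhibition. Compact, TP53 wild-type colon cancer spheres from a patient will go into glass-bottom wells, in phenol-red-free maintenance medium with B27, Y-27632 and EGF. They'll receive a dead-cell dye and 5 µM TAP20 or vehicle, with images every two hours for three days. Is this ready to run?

The medium carries an additive whose purpose is to prevent the kind of event I want to film. If cells are held back from dying, no amount of imaging reveals which were vulnerable.

That additive is Y-27632, which can block the core death normally following GCN2 inhibition in rich medium. I could record three uneventful days and decide that the cores don't need GCN2. With results inconsistent between labs, this calls for a pilot.

I'll wash three-day spheres, cross drug and vehicle with presence and absence of Y-27632, and score cores at 72 hours. Their TP53 status should permit killing. If none appears, I'll confirm that TAP20 stops starvation-induced ATF4, leaving glutamine restriction aside as too unsettled. If killing needs the washout, and withdrawal alone leaves spheres intact, I'll film without Y-27632.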